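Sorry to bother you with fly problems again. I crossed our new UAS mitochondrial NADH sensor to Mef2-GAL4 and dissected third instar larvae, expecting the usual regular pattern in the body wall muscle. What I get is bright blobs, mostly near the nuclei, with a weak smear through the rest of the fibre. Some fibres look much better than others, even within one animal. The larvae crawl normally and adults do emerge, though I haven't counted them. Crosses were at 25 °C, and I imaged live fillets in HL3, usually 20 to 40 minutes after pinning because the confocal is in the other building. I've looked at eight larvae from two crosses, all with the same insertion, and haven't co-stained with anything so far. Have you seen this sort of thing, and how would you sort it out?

My best bet is overexpression. Mef2-GAL4 is strong, and sensor that outruns mitochondrial import can leave a cytosolic haze and aggregates, or clump the mitochondria themselves. Next is fillet deterioration, since stretched, nicked or hypoxic fibres round up their mitochondria within your 20 to 40 minutes. Either could vary between fibres.

To separate them, image an intact larva through the cuticle, gently held under a coverslip. Blobs there implicate expression, while a regular pattern implicates the preparation. Also fix a few fillets immediately (4% formaldehyde, 20 minutes) and stain for ATP5A, alongside driver-only larvae. Sensor outside normal mitochondria means failed import or aggregation, whereas ATP5A-positive blobs mean altered mitochondria. Some perinuclear enrichment is normal.

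For expression, set up crosses at 18 °C now, and try another insertion or a weaker driver. You could also use tub-GAL80ts and induce for about a day at 29 °C. If even dim fibres show poor targeting, rebuild with a tandem presequence. Should the sensor have a long flexible linker, which may hinder import, first try trimming that to about 30 residues, then recheck localization and the NADH response.

For the preparation, carry the larvae over intact, dissect beside the confocal in fresh, low-calcium HL3 with minimal stretch, and image within ten minutes. That's worth doing anyway, because NADH responds to hypoxia well before morphology does.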